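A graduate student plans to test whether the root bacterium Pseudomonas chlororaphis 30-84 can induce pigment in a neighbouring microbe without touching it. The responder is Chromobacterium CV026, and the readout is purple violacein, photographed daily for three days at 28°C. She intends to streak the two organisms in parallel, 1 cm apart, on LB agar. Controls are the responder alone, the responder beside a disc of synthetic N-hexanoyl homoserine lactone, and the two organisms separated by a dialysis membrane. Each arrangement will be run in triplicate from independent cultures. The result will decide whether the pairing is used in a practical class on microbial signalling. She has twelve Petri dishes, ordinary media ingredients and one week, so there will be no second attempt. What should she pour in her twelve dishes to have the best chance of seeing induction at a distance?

CV026 makes almost no signal of its own, but it turns purple when supplied with a short-chain acyl homoserine lactone. Strain 30-84 releases molecules of that kind to regulate its own phenazine production. They are small enough to move readily through agar, and diffusion over a centimetre should take about a day or less. The biology and the timetable therefore fit, and the question is whether anything about LB would spoil the match.

One candidate is pH. Bacteria feeding on peptides release ammonia, and alkaline conditions open the lactone ring and inactivate the signal. That might suggest buffering the agar. However, LB starts near neutral, the living streak keeps replacing lost signal, and violacein persists once made. Alkalinity is more likely to weaken late induction than to erase the early response, which daily photographs will capture.

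A second candidate is antagonism, since 30-84 makes antimicrobial compounds that could slow its neighbour. The gap gives CV026 time to establish itself before much of anything arrives, and poor growth would be visible against the responder grown alone. Nor should the producer's pigment mislead her, because orange phenazines look quite different from purple violacein.

Would a soil-like or minimal medium suit a root bacterium better? It might be more natural, but signal production depends on reaching a high cell density, and violacein is built from tryptophan. LB supplies both dense growth and tryptophan, and both organisms are comfortable at 28°C. A leaner medium could easily give a fainter result. Dividing the dishes among several recipes would also cost her replicates or controls, since four arrangements in triplicate already use all twelve.

Those arrangements each have a job. The responder alone reveals any spontaneous colour, the synthetic signal shows that it can respond, and the membrane tests whether induction survives a barrier to cells. Even a negative result would tell her something useful about the practical class.

She should pour ordinary LB agar in all twelve dishes and go ahead as planned. I am fairly confident she will see purple within the three days, strongest along the edge facing the Pseudomonas.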